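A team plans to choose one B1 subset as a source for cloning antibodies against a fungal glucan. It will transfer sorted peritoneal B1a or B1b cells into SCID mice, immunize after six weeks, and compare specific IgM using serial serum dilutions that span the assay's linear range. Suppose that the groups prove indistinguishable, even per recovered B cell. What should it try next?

A saturated assay would not explain the tie, since the dilutions cover the linear range.

Consider instead that the cells are classified long before they are tested. Two populations given weeks to grow and change may become partly the same population, and repeating the comparison with more animals will not separate them.

Mice given B1a cells can end up with B1b cells as well, possibly through outgrowth or loss of CD5. They may then respond as strongly as mice given B1b cells, and the team might clone from the poorer source, believing the choice immaterial. Published experience is mixed, so this explanation needs checking.

The next transfer should yield two counts from every recipient, paired with its serum. Gate B1 cells without CD5, split them by CD5, and multiply each subset's fraction of live cells by the live lavage count. Plot specific IgM against each number. Titers that track B1b counts in both groups, better than they track total B1 counts, would favor CD5-negative cells. Before picking a donor subset, use congenically marked donors to learn which sorted population those cells descend from.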